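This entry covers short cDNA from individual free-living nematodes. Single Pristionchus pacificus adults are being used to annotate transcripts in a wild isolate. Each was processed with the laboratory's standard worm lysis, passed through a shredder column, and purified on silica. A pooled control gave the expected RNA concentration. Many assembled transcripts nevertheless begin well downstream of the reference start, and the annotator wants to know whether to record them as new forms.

A quick annotation could record broken RNA as new transcription starts. Normal concentration does not exclude breakage, and oligo(dT) priming of fragmented RNA loses 5′ ends.

Check whether lysis included warm detergent and proteinase K. In C. elegans, this can degrade RNA substantially despite later shearing and cleanup, whereas milling undigested animals preserves it at comparable yield. If so, start again with fresh animals and remove the incubation completely.

Try one washed nematode with a 5 mm RNase-free steel bead in 350 µL of RLT with 1% beta-mercaptoethanol. Bead-mill without delay at room temperature, at 20–30 Hz for 2 minutes in each rack orientation. After a 3-minute full-speed spin, add one volume of 70% ethanol to the supernatant and purify on silica.

The benefit is unconfirmed in this species, so first assess triplicate pools of about 30 by fluorometry and capillary electrophoresis. Require sharp ribosomal peaks and an RNA Quality Number of at least 8, and extend milling if carcasses persist. Reconsider the short forms once the new libraries show long cDNA and even gene-body coverage.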